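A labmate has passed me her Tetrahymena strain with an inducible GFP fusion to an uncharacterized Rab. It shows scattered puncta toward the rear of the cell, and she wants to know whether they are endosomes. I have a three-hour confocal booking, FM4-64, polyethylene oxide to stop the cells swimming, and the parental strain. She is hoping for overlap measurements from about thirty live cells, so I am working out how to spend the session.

FM4-64 can build up in apparent multivesicular phagosomes in immobilized Tetrahymena, and more cells have them the longer they sit mounted, above all in polyethylene oxide. So I cannot simply take the first thirty that look well and hold still. Were half the dye trapped in bodies without her Rab, its overlap would read half what it should. Bodies that carry the Rab or autofluoresce could push it upward instead.

My main job is therefore to inspect the dye in every cell, top to bottom, and photograph only those with few or none of these structures. GFP stays off the display until I have decided, so I cannot favor pleasing overlap. I would rather skip a cell than crop out its bodies, as the rest of its traffic may be abnormal.

Beforehand, the cells get the weakest induction that shows puncta, and two hours in 0.2% yeast extract with 0.003% iron EDTA to dim their food vacuoles. Each batch then gets 5 µM dye for five minutes, a spin, resuspension, and an equal volume of 6% polyethylene oxide (900 kDa) at the last moment.

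I will spend one slide learning to tell the large, vesicle-filled bodies from regular food vacuoles and normal rear clumps of endosomes, which may be exactly where her Rab lives. That gives me a written rejection rule and an expiry time for slides. Endosomal Rabs meet the dye within ten minutes, so the session will be many short mounts, with every skipped cell and its time noted.

Accepted cells get one confocal plane, both channels at once. After thresholding each for bright objects, I will calculate, per channel, intensity in the shared area over intensity in that channel's whole mask.

I have only qualitative descriptions to go on, so I will graph overlap and skip rate against time mounted. If overlap moves, fresh and older slides at the same interval after staining will separate mounting effects from ordinary transport. I will screen the parent too, and tell her if only her strain has bodies from the start, since that may be real biology.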